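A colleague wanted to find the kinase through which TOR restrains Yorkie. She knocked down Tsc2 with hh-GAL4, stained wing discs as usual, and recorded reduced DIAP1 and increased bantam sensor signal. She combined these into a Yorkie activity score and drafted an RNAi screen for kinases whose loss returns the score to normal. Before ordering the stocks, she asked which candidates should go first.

The order should wait until she knows that Yorkie is restrained at all. Tsc2 knockdown hyperactivates TOR, which can depress both parts of her score with no detectable effect on Yorkie. Both are survival factors, so her screen could recover regulators of a cell death response and mislabel them as Yorkie kinases.

She should first examine fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter in the same genotype, using yki RNAi to demonstrate sensitivity. Co-staining DIAP1 will show whether protein falls while transcription holds. Any conflict calls for Yorkie chromatin immunoprecipitation from 150–200 discs per genotype, controlled with IgG, an unrelated locus and yki knockdown.

If the reporters decline, ideally with reduced occupancy and stable unrelated genes, she can screen with a transcriptional reporter. If they hold, she should seek regulators of DIAP1 protein and bantam activity, with no special priority for Hippo pathway kinases. The second outcome is likelier, although the supporting evidence is sparse and the mechanism remains unknown.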